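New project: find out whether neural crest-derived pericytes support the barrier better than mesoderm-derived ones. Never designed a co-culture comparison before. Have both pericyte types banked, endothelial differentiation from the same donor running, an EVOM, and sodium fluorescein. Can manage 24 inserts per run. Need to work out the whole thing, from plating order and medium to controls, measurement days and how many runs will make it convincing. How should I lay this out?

Run six inserts each of endothelium alone, with neural crest pericytes and with mesodermal pericytes, plus three with fibroblasts to test specificity and three coated blanks.

- On day -1, seed passage-matched support cells in the lower wells at 25,000/cm², randomising positions. Coat inserts with collagen IV/fibronectin in a separate plate.
- On day 0, seed endothelium, fresh or thawed, at one million/cm² with 10 µM Y-27632. Otherwise pericytes may merely rescue plating stress, mimicking barrier induction. Healthy monolayers may gain little from either type.
- On day 1, withdraw inhibitor, bFGF and retinoic acid, then move inserts over the support cells. Use identical endothelial medium everywhere.
- Read TEER daily through day 7. Measure 10 µM fluorescein permeability over an hour on days 2 and 5, using half the inserts each time.
- Count and stain pericytes afterwards, since unequal survival can mimic better support.

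Plan on five independent differentiations, comparing area under the TEER curve paired by run. Confirm with fresh pericyte batches, ideally from another donor.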